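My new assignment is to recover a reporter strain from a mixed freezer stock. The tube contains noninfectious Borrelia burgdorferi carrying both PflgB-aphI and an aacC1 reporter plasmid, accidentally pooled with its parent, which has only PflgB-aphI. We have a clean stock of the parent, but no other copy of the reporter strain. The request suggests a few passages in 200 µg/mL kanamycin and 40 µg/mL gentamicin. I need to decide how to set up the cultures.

Those passages could carry both strains along. With PflgB-aphI, inhibition can take around 80 µg/mL gentamicin, about four times the usual 20, so I face the same requirement as when first adding aacC1. I need at least 80 µg/mL, with kanamycin unchanged. Because that figure may not fit our background, I'll first titrate the clean parent in twofold steps, including unmarked and aacC1 controls. Then I'll passage the mixture at a dose that blocks the parent and spares aacC1 cells, keep a parent-only tube alongside, and confirm the reporter by PCR.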